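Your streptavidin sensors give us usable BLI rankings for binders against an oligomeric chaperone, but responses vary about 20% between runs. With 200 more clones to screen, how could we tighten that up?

Put the same reference binder in every run, ideally in duplicate, and express each response relative to it. Variation of 20% often comes mostly from sensor loading, so also load to a fixed shift, around 0.5 to 1 nm and well short of saturation, rather than for a fixed time. If dividing your existing responses by their loading signals shrinks the scatter, loading is the main culprit.

The next suspect is the chaperone, whose oligomeric state can shift with concentration, temperature and nucleotide. Use single-use aliquots of one batch, spin them, and keep the time from dilution to measurement constant. A reference response that drifts through the day despite equal loading suggests this or evaporation.

Hydrate sensors for at least ten minutes, equilibrate plates for ten minutes at a fixed temperature, and use one buffer throughout, with 0.1% BSA and 0.02% Tween 20 if tolerated. Subtract a loaded sensor in buffer, and check analyte binding to unloaded sensors. Use fresh sensors if regeneration reduces the response.

For the 200 clones, rank on off-rate as well, since it depends much less on loading and concentration. If the chaperone is in solution, avidity will flatter those rates. Screen once, then repeat the best 20 to 30 together, including any within 20% of your cutoff.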